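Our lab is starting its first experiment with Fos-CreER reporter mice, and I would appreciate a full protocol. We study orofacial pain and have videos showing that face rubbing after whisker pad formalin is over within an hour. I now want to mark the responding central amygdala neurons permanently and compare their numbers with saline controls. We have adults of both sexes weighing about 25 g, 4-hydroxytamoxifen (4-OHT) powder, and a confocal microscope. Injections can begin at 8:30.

The central amygdala responds briefly to handling and a needle, but for hours to formalin, even after the rubbing stops. Use that difference to decide when to give 4-OHT. Dosing near the one-hour Fos peak risks marking both populations, because CreER made during the procedure is still present. Saline controls would expose the problem but could not identify the unwanted cells in a formalin mouse.

1. Accustom the animals to handling over five days. Keep them in individual cages from three days before labeling through the day after. Do the labeling injections without general anesthesia, which itself recruits central amygdala neurons.
2. Make 4-OHT fresh at 5 mg/mL in saline containing 5% DMSO and 5% Tween-80. Give 50 mg/kg intraperitoneally, or 0.25 mL for a 25 g mouse. An animal receiving formalin or saline at 8:30 gets its dose at 13:30. Oil releases the drug differently and needs its own timing check.
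3. Because your setup is new, begin with five pilot groups: formalin and saline with a two-hour delay, both again with a five-hour delay, and 4-OHT alone. Expect saline labeling to be elevated at two hours and close to baseline at five. Select the delay with near-baseline saline and strong formalin labeling, even at the cost of total cell number. Give this step the most care, since labeling is irreversible.
4. Image matching rostrocaudal levels and score every subdivision on each side separately. Look for the strongest signal in the right capsular division.
5. Verify that treatment does not alter primary visual cortex labeling. Then calculate, for each mouse, normalized labeling = target cell density / visual cortex cell density.
6. Confirm that formalin exceeds saline on this measure, using the number of mice as your sample size.

Support for five hours is still thin, so check that it holds in your line and in both sexes. It favors neurons active during the transition to widespread sensitization. If your real interest is the acute rubbing period, shorten the delay and expect poorer specificity.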